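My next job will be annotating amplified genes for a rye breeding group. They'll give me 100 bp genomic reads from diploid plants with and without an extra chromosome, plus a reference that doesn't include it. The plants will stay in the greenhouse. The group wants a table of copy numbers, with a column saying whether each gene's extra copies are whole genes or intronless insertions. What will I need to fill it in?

Most people would start by plotting depth over each gene and calling a retrocopy wherever only the exons rise. I can use depth to find amplification, but the structure column needs more. Copies with their introns in place can produce that same plot. I don't know whether rye behaves this way, so I'll build a check into the job.

The counting comes first. I'll divide each plant's depth by its genome-wide mean and take the carrier-to-noncarrier ratio, R. For single-copy loci, my estimate of extra copies is 2R − 2. If the noncarrier's scaled value is under 1, I'll substitute twice the carrier's scaled value. Keeping genes with R of at least 3 will filter out simple duplications, and I'll tell the group that it also drops anything with fewer than four extra copies.

The main thing to request is long-read sequencing, and I should ask while the plants are still alive. I want leaves from the exact plants behind the short reads. Another carrier might hold a different blend of copy types, which would make any disagreement hard to interpret. I need the noncarriers too, or I could credit the extra chromosome with duplicates that sit on ordinary ones.

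I'll align the long reads with NGM-LR and compare coverage inside the introns. Stopping there would risk the opposite mistake, because a genomic aligner on standard settings can overlook a real retrocopy. So the reads also go through GMAP, which is splice-aware, to look for exons joined end to end. Most ordinary genomic reads won't map in that run, so I'll keep using NGM-LR for overall coverage.

Then I can fill the column. A carrier surplus over introns and exons gets "intron-containing." A surplus only over directly joined exons gets "retrocopy." An intron surplus along with joins gets "mixture." Any gene I can't check or resolve gets "exons amplified."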